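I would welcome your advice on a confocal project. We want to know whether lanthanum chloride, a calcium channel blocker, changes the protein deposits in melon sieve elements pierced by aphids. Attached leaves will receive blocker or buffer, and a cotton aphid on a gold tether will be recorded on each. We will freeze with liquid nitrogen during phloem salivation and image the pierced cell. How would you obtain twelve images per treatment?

You will find that cell by following the stylets, so protect them first. Tipping nitrogen over the aphid can cost you that marker. In your system, reports favor pouring on the leaf's other face, which is said to preserve the stylets in place about a third to half of the time.

Start each recording with the leaf strapped to the same support as the tether. Before freezing, swing that support round so that the aphid feeds upside down. Pump on the nitrogen for several minutes until it sets, admit air to reliquefy it, and pour over the top face within about 15 seconds. Follow with powdered dry ice.

Harvest every frozen leaf, since a missing body does not mean missing stylets. Substitute in 95% ethanol at −78.5 °C for at least 48 hours and −20 °C for at least 24, then warm gradually. Screen the feeding face in the ethanol under a backlit stereomicroscope.

Freeze both groups this way, allowing 24 to 36 attempts per treatment and a margin for dissection damage.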